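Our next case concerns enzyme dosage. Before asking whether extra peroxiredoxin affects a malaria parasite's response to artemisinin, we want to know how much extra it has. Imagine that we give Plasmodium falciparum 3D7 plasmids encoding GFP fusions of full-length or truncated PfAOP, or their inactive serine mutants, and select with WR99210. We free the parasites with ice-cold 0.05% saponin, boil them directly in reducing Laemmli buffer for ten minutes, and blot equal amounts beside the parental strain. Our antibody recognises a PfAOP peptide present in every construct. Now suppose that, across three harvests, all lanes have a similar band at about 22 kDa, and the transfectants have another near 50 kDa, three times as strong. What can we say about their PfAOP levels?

We can say that the transfectants contain roughly four times as much PfAOP protein as the parent. The 22 kDa band is the endogenous enzyme, which is unchanged, and adding about 27 kDa of GFP accounts for the band near 50 kDa. We therefore have one part native protein plus three parts fusion. Might GFP alter detection? After boiling in reducing SDS buffer, both forms present the same peptide once per molecule, so we can compare unsaturated bands approximately, without correcting for mass. Our figure is a population average of protein abundance, and in the serine mutants the extra three parts add no peroxidase activity.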